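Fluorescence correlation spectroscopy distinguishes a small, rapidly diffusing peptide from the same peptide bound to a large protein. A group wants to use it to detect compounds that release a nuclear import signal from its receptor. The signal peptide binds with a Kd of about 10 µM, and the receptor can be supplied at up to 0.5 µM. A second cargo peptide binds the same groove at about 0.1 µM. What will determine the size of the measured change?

The slow component reflects the bound fraction, f = p/(Kd + p), where p is free receptor. Labeling the signal peptide therefore gives at most 5% bound, and risks making it insoluble. The second peptide reaches 50% at p = 0.1 µM.

A competitor at free concentration I multiplies the tracer's apparent Kd by 1 + I/Ki, where Ki is its own dissociation constant. This holds for any tracer it excludes from the groove. So label the tighter peptide, check its solubility, and require the unlabeled signal peptide to displace it before testing compounds.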